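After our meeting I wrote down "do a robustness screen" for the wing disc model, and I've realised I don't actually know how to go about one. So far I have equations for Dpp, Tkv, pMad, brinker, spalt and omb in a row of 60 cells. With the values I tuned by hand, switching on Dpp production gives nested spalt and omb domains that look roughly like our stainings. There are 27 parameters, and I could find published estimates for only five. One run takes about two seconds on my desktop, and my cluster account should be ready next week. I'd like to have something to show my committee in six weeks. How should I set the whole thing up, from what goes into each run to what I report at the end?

Sample many parameter sets, score each against your stainings, and ask which parameters decide success. You can start now, since 10,000 runs take under six hours on your desktop.

- In week one, define a pass: spalt nested within omb, brinker high laterally, and half-maximum boundaries within your measured disc-to-disc variation. Check that your tuned set passes and a run without Dpp fails.
- In week two, draw Latin hypercube samples on a log scale, threefold either way for the five published values and tenfold for the rest, keeping Hill coefficients between 1 and 4. Start each set from its own steady state without Dpp so that Brinker and Tkv are present, then switch Dpp on for a realistic duration. Starting Brinker at zero lets spalt and omb come on before their repressor accumulates, which can fail a good set if your model has feedback that locks them on. Inspect 200 runs before launching 10,000, saving parameters and profiles and logging solver failures separately.
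- In weeks three and four, take about 100 passing sets and halve and double each parameter in turn, recomputing the starting state each time and recording boundary shifts. Compare altered Dpp and Tkv production and brinker loss with known phenotypes.

If almost nothing passes, narrow to threefold around your tuned values and describe the result as local robustness. Use the cluster if you need more samples.

Keep the last fortnight for figures. Report the pass fraction with its ranges, starting state and criteria, passing profiles over your data, histograms of passing parameter values and ranked sensitivities. Don't be alarmed by a low fraction: 80% success for each of 27 independent parameters gives only 0.2% overall.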